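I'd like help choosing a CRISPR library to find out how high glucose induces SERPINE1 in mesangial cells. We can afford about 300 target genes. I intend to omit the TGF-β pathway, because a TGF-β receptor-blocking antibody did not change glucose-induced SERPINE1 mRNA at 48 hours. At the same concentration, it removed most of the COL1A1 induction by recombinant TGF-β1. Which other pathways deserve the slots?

Before dropping TGF-β, test whether your antibody stops recombinant TGF-β1 from inducing SERPINE1. That gene could be saturated by residual signaling too weak to maintain COL1A1. If so, your library might omit the very pathway you are seeking. Leftover cDNA from the control wells offers a quick first look.

Next, measure both transcripts at 48 hours over a TGF-β1 series reaching down to no SERPINE1 response. Take a dose that maximizes SERPINE1 and covers likely autocrine exposure, and escalate the antibody, within tolerated limits, until that induction is essentially gone. Retest normal glucose, high glucose and TGF-β1 with and without it. Add TGFB1 knockdown with protein measurements in cells and medium, remembering that a modest depletion may leave the response intact.

Let the outcome set the library. If the glucose response shrinks, prioritize TGF-β production, activation and signaling. If it persists despite verified SERPINE1 blockade, favor alternatives such as PKC, hexosamine and oxidative stress pathways. If blockade remains unproven, or you must order now, keep the TGF-β ligands, receptors and SMADs.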